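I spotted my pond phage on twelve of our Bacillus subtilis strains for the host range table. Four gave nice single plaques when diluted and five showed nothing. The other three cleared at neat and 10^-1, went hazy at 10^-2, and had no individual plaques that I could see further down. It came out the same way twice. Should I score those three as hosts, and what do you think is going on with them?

I wouldn't score them as hosts yet. Give them their own category, "lysis at high titre, no plaques", and count only the four that plaqued as confirmed hosts. Clearing that fades with dilution without breaking into plaques usually means that cells are being killed but the phage isn't spreading.

My best bet is that it adsorbs and kills but makes few or no progeny, through abortive infection or another block inside the cell, or through lysis from without at those high doses. Next is something else in the lysate, such as endolysin or a bacteriocin from your propagation strain, since B. subtilis makes plenty of antimicrobials. The third possibility is a weak but productive infection with plaques too small to see.

The quickest check is to spot the dilution series again beside a phage-free control, made by passing lysate through a 100 kDa centrifugal filter. If the flow-through clears, a soluble factor is responsible. Include filtered supernatant from an uninfected culture too, because clearing there points to the propagation strain. In either case, retest with pelleted and washed phage. On the same day, plate 100 µL of the 10^-2 to 10^-4 dilutions in full overlays with 0.3% agar and about 5 mM each of calcium and magnesium, which gives tiny or rare plaques a better chance. Use ordinary agar, since agarose sets firmer at the same percentage and can keep plaques small. Pick and replate any that appear to confirm that they propagate.

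If it's still unclear, test for growth in broth. Infect each strain at an MOI of about 0.01, then titre the supernatant on your usual host at the start, after three to four hours and the next morning, alongside a known host and a cell-free control. A rise of tenfold or more shows replication, while a flat or falling titre supports killing without productive infection.

For the table, give efficiency of plating for the four hosts and "below detection" for these three, with the last dilution that cleared.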